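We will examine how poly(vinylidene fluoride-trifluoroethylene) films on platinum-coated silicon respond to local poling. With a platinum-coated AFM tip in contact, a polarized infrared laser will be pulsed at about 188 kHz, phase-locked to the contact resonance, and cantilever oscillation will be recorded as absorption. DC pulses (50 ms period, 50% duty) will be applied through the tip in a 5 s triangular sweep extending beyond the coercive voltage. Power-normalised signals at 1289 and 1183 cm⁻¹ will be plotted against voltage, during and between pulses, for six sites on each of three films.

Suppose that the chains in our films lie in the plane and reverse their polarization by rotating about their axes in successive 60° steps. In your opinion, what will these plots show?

The infrared field beneath a metal tip is mainly vertical. The 1289 cm⁻¹ transition dipole lies along the polar axis, while the 1183 cm⁻¹ dipole is perpendicular to both that axis and the chain. Fully up and down states absorb alike, but 60° intermediates do not.

Both plots should therefore show butterfly loops, with 1289 cm⁻¹ dipping and 1183 cm⁻¹ peaking near each coercive voltage. These features should persist between pulses wherever the intermediates remain stable.

Electrostatic forces or injected charge are unlikely to mimic this. The 20 Hz pulsing is far below 188 kHz, resonance shifts are tracked, and any change in cantilever response would scale both bands together. Opposing loops would support stepwise rotation.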